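This entry is for comparing hydrophobic contaminants across organs by equilibrating silicone (PDMS) sheets with tissue homogenates. In thawed marine mammal homogenates at 4 °C, sheets gain about half as much weight in brain as in kidney, although brain is the fattier tissue. Estimating the gain from lipid content ranks these organs backwards, while one shared value overestimates brain's gain relative to kidney's. Across lean organs and blubber, expect gains averaging about 1%, with wide scatter.

The gain matters because silicone absorbs lipid, which carries contaminants into the extract and inflates the apparent polymer concentration. Why organs differ is unknown. Brain's membrane lipids might enter silicone less readily than storage fats, or organs might leave different amounts of water or residue on the sheets.

One way to equilibrate is to use sheets 125–350 µm thick at 4 °C, with enough tissue to keep contaminant depletion below 5%. Leave them unmixed in blubber for 48 hours, or 72 if it is lean. In liver, brain and kidney, relocate them eight to ten times daily for seven to nine days.

Weigh each clean, dry sheet on a microbalance, since a 100 mg sheet may gain only 0.3 mg. After exposure, wipe, rinse briefly with water, dry and reweigh it.

Before relying on a correction, run triplicate sheets and blanks for each organ to see whether the gain exceeds weighing noise. Check that the gain matches the lipid extractable from the sheets, after subtracting the blanks.

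The first correction to try uses each sheet's own fractional gain, f, in C = A / [m(1 + Kf)]. Here C is the polymer concentration, A the blank-corrected analyte amount, m the initial sheet mass and K the lipid/PDMS partition coefficient. The lipid-based concentration is K × C. Use compound-specific K values, with 23 as a rough fallback except for hexachlorocyclohexanes.

If all the gain is equilibrated lipid and K is 23, each 1% of gain inflates an uncorrected concentration by 23%. Ignoring the difference between kidney and brain then inflates their concentration ratio by roughly 7%. A pooled gain is adequate when differences in Kf are small beside the contrast of interest.

For other tissues, animal groups, silicones or temperatures, weigh every sheet anyway, since it costs little, and run the lipid check before a large campaign. By default, start with each sheet's own gain, and switch to an organ mean if weighing noise dominates.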